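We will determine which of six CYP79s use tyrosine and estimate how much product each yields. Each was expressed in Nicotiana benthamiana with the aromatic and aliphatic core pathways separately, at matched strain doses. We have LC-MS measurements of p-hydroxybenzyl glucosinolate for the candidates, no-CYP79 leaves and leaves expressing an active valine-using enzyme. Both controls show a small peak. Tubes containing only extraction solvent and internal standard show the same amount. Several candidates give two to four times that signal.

We will use ordinary blank subtraction.

Subtraction becomes misleading when the background is made by the living leaf. An active CYP79 can suppress such production, so that the no-CYP79 control overstates the background in candidate leaves and real minor activity gets removed. Here the full peak appears in tubes that never contained tissue. It therefore enters during extraction or measurement, where an enzyme expressed before harvest cannot affect it. The agreement between the two leaf controls also supports a stable background.

The analysis will proceed as follows.

1. We will convert peak areas to nmol per extract using the internal standard and calibration curve. Because the background belongs to the procedure, correction will precede division by tissue mass.

2. For each core pathway, we will calculate the mean no-CYP79 amount, B, and subtract it from each candidate extract. Dividing by that sample's fresh weight will give net nmol/g. Negative values will be retained when averaging.

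3. We will treat plants as the biological replicates and include uncertainty in the blank. For independent groups with candidate mean M, the standard error of M − B per extract is the square root of the sum of their squared standard errors.

4. We will compare candidate and no-CYP79 amounts by Dunnett's test within each pathway, after checking that variances are similar. A significant excess will support tyrosine use. Other candidates will be reported as having no detectable production, with an upper confidence limit.

5. We will give one net estimate and confidence interval for each candidate and pathway, accompanied by the measured amounts, controls and detection limit. No additional allowance for disappearing background is needed.

Results for the two pathways will remain separate, because downstream enzymes influence yield. Our conclusions will describe tyrosine acceptance in this host and will not assign a function in the source plants.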